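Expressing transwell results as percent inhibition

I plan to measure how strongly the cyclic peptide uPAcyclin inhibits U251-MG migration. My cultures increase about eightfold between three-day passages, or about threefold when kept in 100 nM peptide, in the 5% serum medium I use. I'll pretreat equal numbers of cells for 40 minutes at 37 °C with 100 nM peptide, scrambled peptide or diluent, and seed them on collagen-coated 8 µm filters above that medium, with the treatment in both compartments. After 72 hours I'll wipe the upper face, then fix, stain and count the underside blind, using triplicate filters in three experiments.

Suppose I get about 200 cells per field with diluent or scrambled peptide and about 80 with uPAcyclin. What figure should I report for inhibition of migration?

The arithmetic gives 1 − 80/200, or 60%, but I need to ask what those counts represent. Filter assays were developed for leukocytes, which cross within hours and hardly divide, so each cell underneath represents one crossing. U251-MG cells in 5% serum will keep dividing on both faces of the filter for 72 hours. My count therefore combines migration with growth, and the peptide is already known to reduce net growth.

Is that effect large enough to matter? Over the same three days, controls increase eightfold and treated cells threefold. If both crossed equally well, I would expect treated counts to be roughly 3/8 of control, or 75 cells against 200. That is almost exactly the 80 supposed. The scrambled control cannot separate these effects, because growth inhibition may be sequence-specific too. Growth on filters may differ from growth in flasks, so I cannot treat this as an exact correction or proof that motility is unaffected.

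I would report no figure for inhibition of migration, only 60% fewer cells on the underside at 72 hours, which reduced growth or survival could explain entirely. To measure migration, I would repeat the assay over about 4 to 6 hours, with parallel wells confirming equal attachment and viable cell numbers.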